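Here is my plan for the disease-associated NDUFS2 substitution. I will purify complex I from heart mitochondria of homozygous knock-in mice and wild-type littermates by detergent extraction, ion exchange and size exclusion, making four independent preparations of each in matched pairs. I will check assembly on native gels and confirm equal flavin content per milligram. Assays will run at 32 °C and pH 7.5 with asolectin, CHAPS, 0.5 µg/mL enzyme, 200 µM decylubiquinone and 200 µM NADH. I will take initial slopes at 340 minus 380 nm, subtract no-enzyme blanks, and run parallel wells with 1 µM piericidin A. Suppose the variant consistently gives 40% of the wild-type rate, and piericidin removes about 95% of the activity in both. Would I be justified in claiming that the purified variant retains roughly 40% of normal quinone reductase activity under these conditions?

A lower rate per milligram could simply mean less intact enzyme in the variant preparation. Your native gels and equal flavin content address that directly, provided they come out as expected. Four independent matched pairs also make one bad purification an implausible explanation for a consistent 60% loss.

NADH oxidation does not always report chemistry at the proper quinone site, because the flavin can pass electrons to oxygen or directly to a quinone analogue. Your no-enzyme blanks would miss those reactions, but piericidin reveals them. With wild type set at 100, about 5 units are insensitive, compared with about 2 of the variant's 40. Subtracting leaves 38 over 95, which is still 40%. The equally strong inhibition also shows that altered piericidin sensitivity is not distorting the comparison.

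Asolectin and CHAPS influence both the enzyme's activity and how decylubiquinone partitions, so the effective quinone concentration is not simply the 200 µM you add. Both enzymes meet the same mixture, however, at the same low protein concentration. The variant might bind quinone less well, tolerate detergent less well, or spend longer in the deactive state that slows early turnover. Any of those could help explain its lower initial rate, and they would matter if you claimed a reduced maximal turnover or the same deficit in a living heart. Your statement concerns the purified enzyme under these conditions, so it holds whichever explanation applies.

The optical measurement gives me little concern either. NADH at 200 µM has an absorbance of about 1.2 over a centimetre, and less in a typical well. The 380 nm reference helps correct for lipid scattering, while initial slopes limit substrate depletion and product accumulation.

Yes, you would be justified, and I would be confident in that reading without another experiment. Report that the purified variant retains roughly 40% of wild-type piericidin-sensitive NADH:decylubiquinone oxidoreductase activity under these conditions, giving the spread across your four pairs so that readers can see how precise the estimate is.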